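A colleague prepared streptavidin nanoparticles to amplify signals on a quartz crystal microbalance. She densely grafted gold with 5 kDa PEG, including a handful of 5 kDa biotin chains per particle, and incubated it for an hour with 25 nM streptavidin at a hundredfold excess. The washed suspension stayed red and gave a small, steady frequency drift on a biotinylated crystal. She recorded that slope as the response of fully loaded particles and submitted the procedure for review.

Full loading has not been shown. The red colour indicates that the gold is dispersed, and a small active minority could produce the drift. Biotin tethered at the same length as a crowded brush is mostly covered by it. With association as slow as 10²–10³ M⁻¹s⁻¹, her incubation would fill less than a tenth of the sites.

She should remake the particles with 3 kDa background chains, leaving the biotin on 5 kDa. She should then load aliquots with 25, 250 and 2,500 nM protein and verify that their response plateaus. If the original coat is essential, micromolar streptavidin is the place to start.

The microbalance can supply the functional test. She should run washed samples at one particle concentration and subtract the initial slope on a blocked crystal. Slopes that depend on flow rate warn that transport is masking differences. Otherwise, mean loading is roughly m = N × (slope/plateau slope), with N no greater than the biotins per particle, and exp(−m) estimates the empty share. This assumes that slope tracks protein count, which needs checking on her instrument, for example against an independent protein assay.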